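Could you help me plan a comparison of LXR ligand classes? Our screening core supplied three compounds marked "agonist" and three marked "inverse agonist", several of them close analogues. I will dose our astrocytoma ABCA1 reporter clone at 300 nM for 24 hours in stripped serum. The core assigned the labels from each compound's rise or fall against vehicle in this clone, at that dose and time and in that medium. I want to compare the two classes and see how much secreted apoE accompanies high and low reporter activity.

Use the two groups as supplied. Labels become unreliable when they are borrowed from another assay or inferred from a scaffold, because related LXR ligands can move one promoter in opposite directions. Yours were assigned from the direction of the response in the very cells and conditions you will use. They already record what you need, so there is no reason to classify the compounds again.

1. Seed the clone at its usual density. Include all six compounds, vehicle and a maximally effective concentration of T0901317 on every plate, with matched solvent throughout.
2. Spread the treatments across plate positions, using three or four wells for each. Repeat the experiment on at least three separate days with fresh cultures.
3. Treat at 300 nM for 24 hours in stripped serum, as planned.
4. Collect the medium for an apoE ELISA, then read the reporter. Measure viability and total cell protein in matching wells, so that cell loss is not mistaken for reduced secretion.
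5. Express reporter activity as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Normalise apoE to cell protein and express it relative to the vehicle wells on the same plate.
6. Average the replicate wells for each compound within each day. Compare the classes using a model with class as a fixed effect and with compound and day as random effects. Wells from one culture are not independent experiments.
7. Report each class against vehicle and the difference between the classes, with confidence intervals. Show the individual compounds as points, and plot apoE against reporter activity.

In the methods, state how the core defined its labels. Describe the lower group as suppressing the reporter, since a fall below vehicle can also reflect antagonism of endogenous sterols. Any relationship with apoE will be an association, as LXR can regulate apoE directly. You can go ahead with the plates.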